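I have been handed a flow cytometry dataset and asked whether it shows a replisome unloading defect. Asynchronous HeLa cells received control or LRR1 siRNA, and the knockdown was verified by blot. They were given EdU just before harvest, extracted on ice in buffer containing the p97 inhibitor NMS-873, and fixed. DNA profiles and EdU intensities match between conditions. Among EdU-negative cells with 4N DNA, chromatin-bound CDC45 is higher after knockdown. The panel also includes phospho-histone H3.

The p97 inhibitor makes me pause. When cells grow in one for several hours, all phases can slow together, leaving a normal DNA histogram in a culture that is hardly moving. CDC45 could then be sitting on stalled forks. In that case I would want EdU given before the drug, so that I could watch whether the labelled cells gained DNA.

These cells, though, first met NMS-873 in the extraction buffer. They spent no time growing in it, so it cannot have held up their cycle. The only treatment in culture was the knockdown, and the matching EdU intensities give me no reason to suspect stalled forks. I don't need to request more dishes.

I'll do the ordinary analysis. I'll gate single, 4N, EdU-negative cells, exclude those positive for phospho-histone H3, and compare median CDC45 between conditions, taking each independent transfection as one replicate. If the increase holds across replicates, I'll report that CDC45 persists into G2 without LRR1, which supports failed unloading.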